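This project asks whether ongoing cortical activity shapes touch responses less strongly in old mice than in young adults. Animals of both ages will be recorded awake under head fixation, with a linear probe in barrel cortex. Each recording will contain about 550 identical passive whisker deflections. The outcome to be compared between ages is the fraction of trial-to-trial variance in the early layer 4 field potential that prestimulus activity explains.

The synchronization band will be fitted per recording before ages are compared. A fixed 1–5 Hz band, carried over from anesthesia, can understate waking predictability by roughly a third. Unequal losses between groups could then masquerade as aging. Whether age shifts the best band is uncertain, so all selected bands will be reported.

Predictors will come from one layer 4 contact. Synchronization will be candidate-band power over 1–50 Hz power in the two prestimulus seconds. Lower bounds will be 1, 2 and 4 Hz, and upper bounds will span 5–45 Hz. Level will be mean voltage over −10 to 0 ms minus that over −1000 to −200 ms.

Targets will be two principal component weights of the first 25 ms, referenced to onset. Support vector machines will assign weight quintiles and output their means. Five-fold cross-validation within 70% of trials will determine the band, and the other 30% will supply variance explained, with a shuffled control.

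Tuned scores, averaged per mouse, will form the primary comparison. Scores for 1–5 Hz will appear alongside them.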